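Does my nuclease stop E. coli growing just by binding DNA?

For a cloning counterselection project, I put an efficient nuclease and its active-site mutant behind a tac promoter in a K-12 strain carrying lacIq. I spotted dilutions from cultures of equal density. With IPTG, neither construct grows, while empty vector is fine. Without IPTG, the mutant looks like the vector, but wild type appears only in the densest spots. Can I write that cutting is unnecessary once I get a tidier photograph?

No, because your plate without IPTG suggests that cutting matters. The tac promoter leaks, and a little nuclease can do considerable damage. That plate tests a small dose of each protein, and only wild type inhibits growth there. IPTG raises the dose so far that slight residual cleavage by the mutant could also be lethal. Once both rows are blank, you cannot see even a large activity difference.

Repeat the experiment with the uninduced comparison as your first readout.

1. Transform afresh and note whether wild type yields fewer or smaller colonies. Pick several per construct. Avoid hunting for an unusually healthy clone, since it may have inactivated the gene.
2. Grow starters with antibiotic and no inducer, in lactose-free medium.
3. Set every culture to OD600 1.0 and dilute serially by five. Density matching and independent clones must vouch for loading, because uninduced growth cannot.
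4. Deposit 4 µL spots of wild type, mutant, and vector on selective agar with and without IPTG. Incubate overnight at 37°C.
5. Count the dilution steps each construct loses relative to vector on that plate. A gap of k steps corresponds to around 5^k-fold.

If wild type alone again suffers without IPTG, report support for cleavage-dependent inhibition. If both grow well uninduced, consult the IPTG plate, and try intermediate induction if it still stops both. If neither grows uninduced, move to a lower-copy plasmid or a weaker promoter.

Finally, confirm by immunoblot that a short IPTG pulse produces the mutant protein. Test it for slow DNA cleavage in vitro, or disable a second catalytic residue. If the double mutant accumulates equally well and permits growth on IPTG, residual cutting is implicated.

Those checks matter because this advice extends qualitative experience with a small enzyme family in yeast. Your overproduced mutant really could interfere by binding DNA, even though inhibition at low expression requires cleavage.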